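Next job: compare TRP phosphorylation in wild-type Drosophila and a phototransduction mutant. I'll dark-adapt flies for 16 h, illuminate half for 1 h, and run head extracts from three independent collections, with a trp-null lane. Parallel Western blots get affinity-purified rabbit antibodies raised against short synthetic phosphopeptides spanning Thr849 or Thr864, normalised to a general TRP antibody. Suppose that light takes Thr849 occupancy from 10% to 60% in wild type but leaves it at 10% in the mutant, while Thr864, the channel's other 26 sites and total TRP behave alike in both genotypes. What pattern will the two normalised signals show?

An antibody raised against a short phosphopeptide usually recognises the phosphate together with its neighbouring residues, and affinity purification enriches for that binding. Dividing its signal by the general TRP signal gives a relative measure of site occupancy, provided both blots are in their linear range. The trp-null lane establishes that the band is TRP.

Could the Thr849 antibody also see the unphosphorylated sequence, or other phosphothreonines? Either would add background. As a rough illustration, if unphosphorylated TRP bound a tenth as well, the wild-type signal would go from 0.19 to 0.64, still more than a threefold rise. The other sites behave alike in both genotypes, so they would contribute equally to both. Erasing the difference would take an antibody almost indifferent to phosphorylation at its own target, which is unlikely for this kind of reagent. The predicted pattern holds.

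**The normalised Thr849 signal will be low and similar in both genotypes in the dark, rise clearly with light in wild type, and stay near its dark level in the mutant.** The rise should be up to about sixfold, with any background compressing it.

**The normalised Thr864 signal will match between genotypes in each condition.** If light changes it, it will do so equally in both. Neither antibody should give a TRP band in the null lane. Together, the blots will show that the mutant lacks the light-induced phosphorylation at Thr849 while regulating Thr864 normally.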